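A fast-running gel band is the usual sign that the protein LC3B has been attached to lipid. Yet a soluble reaction intermediate can run there too, inflating the apparent yield until the membranes are spun down and examined separately. Whenever two species share a position, the expected one gets credit for both.

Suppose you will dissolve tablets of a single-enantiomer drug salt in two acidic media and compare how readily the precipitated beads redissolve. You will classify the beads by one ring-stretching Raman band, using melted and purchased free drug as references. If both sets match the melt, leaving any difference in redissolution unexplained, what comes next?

Here too, identity hangs on one position. Amorphous drug corresponds to the lipid-bound protein, and an unreferenced polymorph to the intermediate, so slowly dissolving crystals could be logged as amorphous. Spinning won't help, because both may sediment.

A melt-like band argues only against the crystals in your reference set. Others can share it, and droplets can crystallize while staying round. How often is unknown, so test order directly.

1. In each medium, sample the tablet surface, liquid and precipitate separately over time. Measure immediately, while wet.
2. Compare full spectra with salt, crystal and melt, including 2850–3100 cm⁻¹.
3. Image second harmonic generation at several polarizations to reveal crystals, using a Raman overlay to identify residual salt.
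4. Follow up suspected polymorphs by powder diffraction, remembering that drying can change them.
5. Record "amorphous" only for a full spectral match without detectable order.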